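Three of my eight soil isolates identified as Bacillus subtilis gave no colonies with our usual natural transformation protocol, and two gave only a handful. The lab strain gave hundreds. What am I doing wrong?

Probably nothing. Your lab strain shows that the protocol works, and wild B. subtilis is often far less competent than domesticated 168 derivatives.

Weak or differently timed competence is the likeliest cause. Test each isolate hourly from the end of exponential growth for three hours, using 1 to 2 micrograms of DNA per ml. Allow 90 minutes before selection and plate the whole pellet. Include the lab strain and no-DNA controls, and confirm those few colonies by PCR.

Next comes the DNA itself, since sequence divergence reduces recombination and restriction systems can destroy the incoming marker. Try homology arms of at least 1 kb amplified from the recipient. Genomic DNA from a confirmed transformant makes a useful test: if it transforms its own parent much better than equivalent lab strain DNA does, the donor DNA was the barrier.

Also check identity by sequencing gyrA or gyrB, because 16S and MALDI easily confuse B. subtilis with relatives such as B. velezensis, which often respond poorly to this protocol.

For stubborn isolates, try electroporation with sorbitol and mannitol, or conjugation. Inducible comK is worth introducing if you'll engineer one strain repeatedly. If any wild isolate will do, carry on with those that already transform, as one verified colony is enough.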